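A method that must recover sequences before counting them can fail on the same ones every time. Its answers are then both repeatable and incomplete.

Bacterial genomes pieced together from short, unpaired reads offer one example. They can be almost full length yet lack many transfer RNA genes, which sit in repeats too long for a read to span. Collecting more of those reads leaves the gaps in place.

Another comes from a panel for counting microRNAs, small regulators of gene activity. Its first version can overlook miR-124 even when that molecule dominates laboratory-made neurons. Nobody knows why, but quantitative PCR reveals it. The two cases share a pattern of selective blindness, without any known common mechanism.

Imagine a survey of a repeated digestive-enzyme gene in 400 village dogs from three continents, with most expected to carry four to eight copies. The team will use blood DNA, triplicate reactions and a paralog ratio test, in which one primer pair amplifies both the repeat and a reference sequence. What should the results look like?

They may look excellent, with dogs grouped neatly at whole numbers. But triplicates are like extra reads, and the primers, like the panel, report only what they recognise. In human defensin genes, a variant at a primer site can conceal one copy, especially where the target is a pseudogene. The sample simply joins the next group down.

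Whether these dogs carry such variants must be measured. For illustration, if 2% of copies failed at random, about 8% of four-copy dogs and 15% of eight-copy dogs would be undercounted.

Unlike the transfer RNA losses, these cannot be anticipated from a reference genome, because they differ between individuals. The team should use about three tests with separate primer sites and references, and look for dogs that read one lower in just one. Until independent markers agree, five means "5 detected, 6 not excluded".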